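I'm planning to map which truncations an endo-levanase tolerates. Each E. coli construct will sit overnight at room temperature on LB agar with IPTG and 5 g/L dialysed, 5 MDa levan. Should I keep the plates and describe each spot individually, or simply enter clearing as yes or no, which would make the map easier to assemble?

Many people would worry about small sugars contaminating the levan, but dialysis covers that. My concern is that your yes-or-no column equates function with one later consequence. When that consequence needs something more, functional samples get recorded as dead. Yeast can correctly repair a nutritional gene, for instance, and still fail to grow on the plate meant to reveal the repair, for reasons unknown.

Your extra condition is transparency, and insisting on it would make dispensable parts of the protein seem essential.

So describe each spot. On this agar, E. coli with highly active endo-levanase can give a wide turbid halo, while concentrated purified enzyme gives a clear centre ringed by turbidity. Accept either as a possible positive. Then melt halo plugs at 100°C and run 0.5 µL on silica thin-layer plates beside distant and empty-vector plugs. Call a truncation active when its halo contains an oligosaccharide ladder that those controls lack.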